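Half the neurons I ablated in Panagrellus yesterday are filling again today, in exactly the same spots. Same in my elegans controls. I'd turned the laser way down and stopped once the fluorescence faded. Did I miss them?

You most likely hit them but only bleached the dye. Fluorescence fades at much lower doses than it takes to kill a neuron, and a surviving cell simply fills again. The same result in elegans points to the laser dose.

Next time, use the dye to find the cell, then switch to DIC and aim at the nucleus. On a few spare animals, raise the power stepwise until a short series of pulses leaves visible damage, such as a scar or loss of the nuclear outline. Back off if you get bubbles or rupture the cuticle. Use the youngest larvae you can identify cells in, ideally L1s, and calibrate Panagrellus separately.

If kills stay patchy, check that the beam marks an inked coverslip at the crosshair and in the image plane. If the survivors are mostly on the far side of the worm, those deeper cells need more pulses.

Don't count yesterday's nonfilling half as dead yet, because a damaged dendrite can also prevent filling. Score at 24 to 48 hours, requiring both no refilling and a missing or clearly degenerated nucleus, with neighbors still filling normally. Practicing on an elegans strain with GFP in the target helps, since bleached GFP recovers in living cells.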